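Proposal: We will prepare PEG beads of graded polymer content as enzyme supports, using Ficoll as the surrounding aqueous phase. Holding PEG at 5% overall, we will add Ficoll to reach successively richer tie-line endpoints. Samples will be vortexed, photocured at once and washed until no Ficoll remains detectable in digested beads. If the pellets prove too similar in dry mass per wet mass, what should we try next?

Review: Leftover Ficoll masking the differences would be most readers' first thought, but the digestion assay excludes it. I would look instead at the assumption that a mixture seized in mid-disturbance obeys a diagram drawn for fully rested samples. Where phases are made of the same ingredients in different proportions, agitation may partly even them out. Fast hardening would then record how much went into the vessel more faithfully than how it would eventually divide.

Every vessel here receives 5% PEG. If vortexing evens out the phases before the light fixes them, the grades will converge. Adding still more Ficoll could waste another round and persuade the applicants that these beads cannot be tuned.

When dextran is the partner polymer, vortexed and immediately cured pellets follow overall PEG approximately linearly, with the endpoint a poor guide, probably because of such mixing. Whether Ficoll behaves likewise needs checking, so the fallback should be a series spanning at least twofold in overall PEG along a single tie-line. Use the PEG-Ficoll diagram to keep each recipe well inside the two-phase region, with the Ficoll-rich phase in excess, and hold the delay before curing short and constant. Swell and pack all pellets identically. If the suspicion is right, this series should spread out while the original one stays bunched. In that event, plot polymer fraction against overall PEG, fit a line with an intercept if the points support one, and interpolate the desired grades.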